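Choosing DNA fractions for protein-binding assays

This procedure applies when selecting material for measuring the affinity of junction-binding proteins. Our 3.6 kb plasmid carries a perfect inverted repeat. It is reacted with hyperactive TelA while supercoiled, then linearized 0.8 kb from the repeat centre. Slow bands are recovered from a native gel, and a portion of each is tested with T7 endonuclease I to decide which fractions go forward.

1. Digest each purified fraction separately, because residual substrate masks the full-length product.
2. Look first for the individual arms, at 0.8 and 2.8 kb, with the shorter staining more faintly. These junctions behave mostly as if all four strands were cut, even with 3 units for 10 minutes at 30 °C.
3. Treat the sum of the arms (3.6 kb) and their doubles (1.6 and 5.6 kb) as secondary. Requiring these textbook products to dominate would reject usable fractions.
4. Run each fraction without nuclease, because ordinary telomere resolution also yields arm-length DNA.
5. Digest unreacted linear plasmid to exclude cleavage of the repeat itself.
6. Advance fractions that convert to arms with clean controls. Do not prefer the slowest merely for stronger two-arm bands. It may contain several junctions per molecule, which would distort the binding-site concentration.
7. Allow for single arms with asymmetric centres too, since asymmetry does not reliably restore two-arm products.
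8. Recheck each new mutant with a digestion time course. The supporting evidence is qualitative, and overdigestion remains possible.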